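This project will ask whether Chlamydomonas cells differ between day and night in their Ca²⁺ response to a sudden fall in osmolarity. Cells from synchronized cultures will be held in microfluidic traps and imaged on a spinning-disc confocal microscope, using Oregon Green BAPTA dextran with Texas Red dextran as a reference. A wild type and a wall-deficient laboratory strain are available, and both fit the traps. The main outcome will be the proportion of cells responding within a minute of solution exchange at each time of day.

The customary design would take the wall-deficient strain as the more sensitive one, dilute gently and score 10% rises, but it risks returning zero at both times of day. Wall-deficient cells can lack hypo-osmotic spikes despite reacting well to salt, and changing the microscope will not restore them.

**Strain.** The primary comparison will therefore use the walled wild type, in which roughly half to two-thirds of cells can be expected to respond. Support for the strain difference is thin and its mechanism unknown, so any wall-deficient cells will be run beside walled controls and reported separately.

**Preparation.** Biolistic loading will be followed by two hours of recovery, and only motile cells will qualify. They will spend one hour in 100 mM sucrose, 5 mM HEPES, 1 mM KCl and about 300 µM free Ca²⁺, at pH 7.4.

**Stimulus.** The inlet will switch to tenfold-diluted buffer without sucrose, with Ca²⁺ and pH held at their starting values. Milder steps are unlikely to trigger spikes. A tracer will verify rapid exchange at the traps.

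**Detection.** Images will be collected at four frames per second, with flagella excluded from the measured regions. The green/red ratio, R, will receive five-point, second-order Savitzky-Golay smoothing, and asymmetric least squares will supply R₀. An event will require R/R₀ > 1.03 in at least two successive frames, because real peaks are only about 6% high. Unstimulated recordings will establish the false-positive rate on this instrument before the rule is fixed.

**Validation.** We will look for approximately four spikes of about two seconds each, starting some 15 seconds after exchange. Ruthenium red at 10 µM should suppress them. Silent wall-deficient cells will receive 120 mM NaCl as an indicator check.

**Reporting.** Day and night proportions will be compared across independent cultures. Any group with no responders among n cells will be given an approximate 95% upper limit of 3/n.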